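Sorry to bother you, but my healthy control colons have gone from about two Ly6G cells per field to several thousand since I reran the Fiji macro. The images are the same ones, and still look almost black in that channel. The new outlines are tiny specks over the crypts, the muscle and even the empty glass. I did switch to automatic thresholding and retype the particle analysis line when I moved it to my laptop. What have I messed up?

Automatic thresholding is almost certainly the culprit. On a nearly black image it puts the cutoff inside the noise, hence the specks on empty glass. You probably lost the minimum particle size when retyping, too.

- Restore the fixed cutoff with setThreshold(lower, upper), copying the old macro's values if possible. Otherwise, choose one using your negative control and an inflamed section, and apply it throughout.
- Check the Analyze Particles line. A reasonable start is size=20-Infinity, in square microns.
- Check that the image properties still show microns, since that size means pixels on an uncalibrated image.

Test one healthy and one inflamed image. Once you're back to about two cells in the control, with real neutrophils still outlined in the other, rerun every group.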